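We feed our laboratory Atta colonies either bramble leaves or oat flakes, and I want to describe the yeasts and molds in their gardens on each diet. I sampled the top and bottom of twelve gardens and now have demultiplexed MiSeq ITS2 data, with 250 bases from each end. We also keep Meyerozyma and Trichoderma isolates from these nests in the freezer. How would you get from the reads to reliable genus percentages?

I would add one step to the normal DADA2 pipeline, which is to clip each read with a sliding quality window ahead of filtering. Both genera in your freezer can produce forward reads that turn poor well before the end. Left whole, such reads get filtered out or refuse to merge, and a major garden inhabitant can register as absent.

Start by removing primers and read-through and plotting quality for each library. Then use Trimmomatic's paired-end mode with SLIDINGWINDOW:5:20 on all 24. Take only its paired output into filterAndTrim, setting truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Error learning, denoising and merging follow from there.

Make a second table without the clipping, and compare both the genus counts and the share of raw pairs merged. Watch for long amplicons disappearing, as shortened mates still need 12 overlapping bases. A milder threshold may restore them.

Support for these exact settings is limited, so put your isolates to work. Sequence a mixture of their DNA and the cultivar's, expecting all three back in only approximately the input proportions.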